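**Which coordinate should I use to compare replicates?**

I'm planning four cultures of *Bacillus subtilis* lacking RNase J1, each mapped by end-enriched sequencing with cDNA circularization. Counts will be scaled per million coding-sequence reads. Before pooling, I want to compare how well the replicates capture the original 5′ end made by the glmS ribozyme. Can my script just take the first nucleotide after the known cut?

**Best answer**

Unequal depth is what most people would raise, and your scaling handles it.

Counting at one coordinate does assume that the method can see the molecules there. If it retains only certain forms, the others read as missing, much as detergent gels hide differences in fragile or small protein assemblies.

With monophosphate ligation, that would defeat your script. The ribozyme leaves an unligatable 5′-hydroxyl at +1, and in this strain an unidentified activity removes two nucleotides, giving a monophosphate peak at +3.

But that blind spot depends on ligating the RNA's 5′ end. You're circularizing cDNA, which records where the RNA ends whether or not it carries a phosphate. Trimmed molecules may appear too, but the original end registers where it belongs. Take the scaled counts at +1, compare them, and pool as usual.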